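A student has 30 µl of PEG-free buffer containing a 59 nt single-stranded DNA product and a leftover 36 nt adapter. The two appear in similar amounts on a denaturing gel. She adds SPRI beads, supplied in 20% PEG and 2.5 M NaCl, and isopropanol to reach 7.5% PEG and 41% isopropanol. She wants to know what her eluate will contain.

The two lengths straddle the steep binding transition at 41% isopropanol.

Question 1. Will both bind well in so much alcohol?

No. Expect roughly four-fifths of the product but only a tenth of the adapter, which needs nearly 50% isopropanol for half recovery.

Question 2. Which volumes give this separation?

The total is V = 30/(0.625 − 0.41). Add 0.375V of beads (52 µl) and 0.41V of isopropanol (57 µl).

Question 3. How could she improve purity?

She could try 38%, sacrificing roughly half her yield, and check by electrophoresis.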